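# Testing a rhodopsin for photocurrent: check the tag before scoring a negative

When expressing a rhodopsin for electrophysiology, people usually assume a C-terminal tag is harmless. Yet directly attaching eYFP, or even a small epitope tag, abolishes or strongly reduces the photocurrent of the diatom proton pump FcR1 in *Xenopus* oocytes. Whether this extends to other rhodopsins, mammalian cells or native membranes isn't established. A C-terminal GFP fusion still serves for locating FcR1 in diatoms.

An untagged pump can also look silent. Unmodified FcR1 gives currents of a few nanoamperes at most, in only some oocytes, and its near-identical variant FcR2 gives none. In the optimized construct below, both give comparable pump currents.

The likely reason for weak untagged currents is poor delivery to the cell surface. A tag likely either impairs pumping or further reduces the protein at the surface. The following steps are useful in either case.

1. **Use untagged protein for diatom growth assays.** In oocytes, treat it as a baseline and look for reproducible light-dependent current. If currents are sporadic or absent, continue to the next step.

2. **Add an N-terminal leader for oocyte recordings.** Trim the native N terminus (27 residues for FcR1). In front of it, fuse residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, followed by residues 1–10 of *Coccomyxa subellipsoidea* rhodopsin. The β-subunit fragment improves delivery of trimmed FcR1 to the plasma membrane.

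3. **When you need a tag, insert the Kir2.1 Golgi trafficking signal before it by default.** This restores current to eYFP-tagged FcR1, although whether a plain linker would do as well isn't established. The best-performing construct runs in this order: leader, trimmed rhodopsin, trafficking signal, eYFP and Kir2.1 endoplasmic reticulum export signal. The insert is working if current reproducibly exceeds that of the direct fusion.

4. **Compare the versions in one oocyte batch.** Record untagged, directly tagged and Kir2.1-containing versions that share the same leader. Include a known pump as a positive control. Inject 30 ng of cRNA and incubate for two to three days with 1 µM all-trans-retinal, which the current depends on. For FcR1, illuminate at about 530 nm.

Then decide from that comparison. If the direct fusion gives adequate current, the usual design is right for your protein, so keep it. If only the direct fusion fails, use the untagged or Kir2.1-containing version. If all three are silent while the control works, check surface expression or use another assay before scoring a negative.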